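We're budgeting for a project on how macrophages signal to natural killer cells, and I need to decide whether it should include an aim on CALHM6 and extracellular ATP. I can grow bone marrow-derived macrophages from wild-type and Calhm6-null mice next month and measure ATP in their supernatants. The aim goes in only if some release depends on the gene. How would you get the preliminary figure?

Base the figure on ATP that builds up during immune stimulation. The tempting shortcut is a short calcium chelation, since that works for CALHM1. In these macrophages it shows no CALHM6-dependent release, even after interferon-gamma has induced the protein. The reason is unsettled, but the shortcut could cost you a sound aim.

1. Seed resting, unprimed macrophages of each genotype in 48-well plates at 150,000 per well. Use ordinary culture medium with its calcium.
2. To the stimulated wells, add poly(I:C) at 50 µg/ml, LPS at 100 ng/ml and ARL 67156 at 1 mM, all at once. ARL 67156 slows the breakdown of released ATP.
3. Give baseline wells of each genotype ARL 67156 alone.
4. Incubate for three hours. Don't change the medium, because it holds the ATP you are collecting.
5. Measure the supernatants by luciferase, using nanomolar standards prepared in the same medium.
6. Work out stimulated minus baseline for each genotype, then take the null's rise away from the wild type's. The remainder is the CALHM6-dependent release.
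7. Compare LDH release across the groups, since unequal lysis could produce the same pattern. Matching LDH excludes only large differences, and very little lysis supplies nanomolar ATP.

Expect baselines near 10 nM in both genotypes. Stimulation should slightly more than double the wild-type value, with around three quarters of the increase depending on CALHM6, so your standards must resolve that range.

In the proposal, describe the result as CALHM6-dependent release, because this assay cannot show that ATP travels through the pore. Keep the recipe whole, too. It works as a combination, but it isn't a known optimum, and which ingredients are essential is unknown.

Include the aim if the wild-type rise reproducibly exceeds the null's with comparable LDH, and don't drop it over a negative chelation result.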